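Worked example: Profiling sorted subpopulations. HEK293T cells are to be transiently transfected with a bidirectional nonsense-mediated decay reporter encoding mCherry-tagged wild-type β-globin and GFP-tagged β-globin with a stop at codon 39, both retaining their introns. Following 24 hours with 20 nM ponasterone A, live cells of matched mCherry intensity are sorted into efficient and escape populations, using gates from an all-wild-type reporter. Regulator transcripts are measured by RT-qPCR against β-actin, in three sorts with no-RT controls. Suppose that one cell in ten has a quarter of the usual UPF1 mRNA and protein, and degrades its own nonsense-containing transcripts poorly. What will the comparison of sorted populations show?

I picture a cell with a quarter of the usual UPF1. It splices both reporter messages, but destroys the premature-stop one poorly, so GFP builds up relative to mCherry through the day. Could that brightness be a reporter quirk? Overloading decay with plasmid could mimic escape, but matching mCherry largely equalises the load. The spliced reporter also uses the same machinery as the endogenous transcripts this cell handles poorly, so I expect the gate to enrich for it.

Next the cell is detached, held and sorted for perhaps an hour or two. Stress may briefly suppress translation and decay, but both populations experience it, and the accumulated fluorescence barely changes. UPF1 mRNA turns over in hours, so a fourfold difference should survive chilled handling and prompt lysis. The low state would have to be fleeting for GFP to misreport it badly, and reduced UPF1 protein suggests that it lasts.

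I therefore expect clearly lower UPF1 mRNA in the escape population, approaching a quarter of the efficient population's level, or two cycles later after β-actin normalisation. Imperfect gating will narrow the gap: 70% purity would give roughly half. Other regulators need not fall, and some, such as SMG5, may rise because their own transcripts are decay targets.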